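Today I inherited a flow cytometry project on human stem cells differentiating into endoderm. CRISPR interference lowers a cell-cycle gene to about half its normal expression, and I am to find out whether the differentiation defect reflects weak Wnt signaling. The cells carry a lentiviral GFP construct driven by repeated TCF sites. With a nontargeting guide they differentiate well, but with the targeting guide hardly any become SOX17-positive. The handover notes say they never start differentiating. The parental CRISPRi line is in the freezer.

Before I explain this phenotype, I need to know that it exists without the GFP construct. The nontargeting cells show only that healthy cells tolerate it. Partly depleted cells may be near a threshold, where an added disturbance turns slow differentiation into apparent failure to start. A dpp-lacZ reporter can do this in fly eye discs. I don't know whether ours does, so I will check directly.

1. I will thaw the parental line and prepare four matched populations: each guide with and without the reporter. They will share medium, plating density and differentiation batch, and I will verify comparable depletion. The construct adds TCF sites and might disrupt a gene, so I will look up what is known about its integration.

2. I will score them without using GFP, recording cell numbers and antibody staining for early Brachyury and later SOX17 over time.

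3. The comparison that matters most is the knockdown's effect relative to its own control, with versus without the reporter, across independent differentiations. If those effects differ, I will treat the reporter background as a modifier without assuming a mechanism.

4. I will name the defect from reporter-free cells. If Brachyury appears but SOX17 lags, they do start, and the handover description needs changing.

5. I will measure Wnt activity in those same cultures through endogenous AXIN2 transcripts. If it is unchanged, I will examine other inputs, such as Activin signaling, and give any new reporter the same check.

6. I will ask whether cell numbers and mitotic counts track severity, and whether inhibiting apoptosis restores differentiation. A cell-cycle target does not guarantee a growth explanation.

7. I will confirm the reporter-free result with another guide and a rescue construct.

If both backgrounds are equally impaired at a depletion that leaves room for further loss, I can use GFP for the flow measurements under those conditions.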